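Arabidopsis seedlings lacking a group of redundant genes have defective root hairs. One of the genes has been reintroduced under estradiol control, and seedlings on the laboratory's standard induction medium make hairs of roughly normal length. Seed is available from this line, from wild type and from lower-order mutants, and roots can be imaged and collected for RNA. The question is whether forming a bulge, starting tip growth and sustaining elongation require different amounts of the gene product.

Each plate supplies an inequality. If a stage is absent at dose a and present at dose b, its threshold T satisfies a < T ≤ b. Stages that share an interval cannot be ranked, so the standard medium gives only a common upper bound.

To separate thresholds that differ by a factor r, neighbouring doses should differ by no more than r. Covering a range from L to H therefore takes n = 1 + log(H/L)/log(r) doses, rounded up. In moss, XVE/LexA rescue can pass through successive states in twofold steps between 0.02 and 1 nM. Covering that window takes about seven doses, whereas a tenfold series puts only two there. The window comes from a single moss construct, and Arabidopsis may need considerably more, so it must be located afresh.

1. Sow on solvent and on 0.02, 0.04, 0.08, 0.16, 0.32, 0.64 and 1.28 nM estradiol. Add 5 nM, 1 µM and the standard medium, matching solvent throughout.

2. Check that uninduced seedlings match the mutant and that the doses leave wild-type hairs unchanged.

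3. Score bulges, growing tips and final hair length at the same age and root position.

4. If 1 µM gives more expression or rescue than 5 nM, search between 1 nM and 1 µM, extending to the standard dose if that does better still. Narrow each transition to a twofold interval. Blank low-dose plates alone do not show failure.

5. Calculate transgene transcript abundance divided by the combined abundance of all family members in wild-type roots. Saturation need not bring this ratio to one, and a large excess may itself distort hairs.

6. Order the stages by their dose intervals, and check the order against the lower-order mutants.

The inequalities come from the hairs themselves, so they hold even where RT-qPCR cannot distinguish neighbouring doses. They establish rank, but not ratios of protein activity.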